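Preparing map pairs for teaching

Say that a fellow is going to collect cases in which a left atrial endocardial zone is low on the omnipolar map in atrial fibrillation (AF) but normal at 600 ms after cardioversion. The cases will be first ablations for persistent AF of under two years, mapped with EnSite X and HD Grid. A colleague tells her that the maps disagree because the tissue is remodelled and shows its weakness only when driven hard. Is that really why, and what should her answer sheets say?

That explanation is possible, but it has not been shown. Voltage at these sites does depend on rate. This might reflect remodelling, or fast activation might lower voltage in healthy tissue too and tip borderline sites under the threshold. Prepare each case as follows.

1. Obtain a bipolar map at 250 ms as well as at 600 ms before ablation. This matters most, because all but about a tenth of vanished zones return at the faster rate. Trainees shown only the slow map could wrongly dismiss them as artefact.

2. Keep the catheter, settings and pacing site the same, and take only beats with 1:1 capture, so that the maps differ in rate alone.

3. Gather about 7,500 points per map, drop the pulmonary veins and mitral annulus, and pair points less than 3 mm apart along the wall. This keeps the comparison on corresponding tissue.

4. Define low as under 0.5 mV and settle the overlap rule before looking. Around two-fifths of the surface is low at 250 ms, so some overlap is coincidence.

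5. Label zones by what they do, since that is what the maps measure. Fixed zones are low at 600 ms, functional zones are low only at 250 ms, and unconfirmed zones are normal at both. A vanished zone is probably functional but untested if fast pacing loses capture or sets off AF.

6. In a few cases, choose comparison sites that are normal in AF and resemble the vanished zones in voltage at 600 ms. If chiefly the zones become low at 250 ms, retain the labels. If both fall together, suspect a general effect of rate and review the cut-off. If the zones remain normal, leave them unconfirmed and examine contact, registration and another pacing direction. Conduction slowing cannot replace this comparison, as normal-voltage tissue slows too, though somewhat less.

7. Show all three maps on the answer sheet, so that trainees see the rate dependence. For each zone that returns, leave out the words "fibrosis" and "remodelled" and give the answer as "functional, rate-dependent low voltage".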